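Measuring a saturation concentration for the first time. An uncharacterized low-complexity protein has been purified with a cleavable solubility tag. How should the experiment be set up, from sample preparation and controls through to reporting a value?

I would cleave the tag, spin down the condensates and measure the protein left in the supernatant.

- Clarify the stock and check that A260/A280 is near 0.6, since nucleic acid shifts the boundary. Start in 20 mM HEPES pH 7.5, 150 mM NaCl and 1 mM TCEP at a fixed temperature.
- Scout twofold dilutions from about 300 to 1 µM by microscopy after adding protease (roughly 1:20 by mass for TEV). Confirm complete cleavage on a gel. Seal samples against evaporation and image early and after at least 12 hours, since weakly interacting proteins can stay clear for hours before condensing, probably through slow nucleation. If still nothing condenses, change the salt or cool the samples.
- Include uncleaved protein, tag alone and protease alone as controls.
- Prepare 50 µL reactions in closed low-binding tubes at three concentrations above the threshold. Wait overnight (30 minutes after cleavage will do if the early and late thresholds matched), then spin at 16,000 g for 15 minutes at the same temperature.
- Sample only the top half and quantify it on a gel against standards of your protein, because tag and protease contribute to A280. Analytical HPLC is better if the protein stains poorly.

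A true saturation concentration stays constant across inputs and incubation times, so repeat at 24 hours (four for a fast protein). A falling value suggests aggregation or incomplete equilibration. Check that late samples contain round droplets rather than fibrils or clumps.

Report the mean and standard deviation of three independent experiments, ideally spanning two preparations, with the construct, buffer, temperature, timing and whether the cleaved tag remained.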